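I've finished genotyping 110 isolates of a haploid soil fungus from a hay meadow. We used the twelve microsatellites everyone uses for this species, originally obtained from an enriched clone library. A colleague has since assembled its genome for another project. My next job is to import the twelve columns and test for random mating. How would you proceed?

Your panel predates the genome, so some of those twelve markers could cover the same locus. Overlapping markers are co-inherited, which inflates the association index r̄d even under random mating and after clone correction.

Map the primers onto your colleague's assembly. Wherever products nest, overlap or lie side by side, retain just the one you score most confidently. Call genotypes again from that reduced set, then clone-correct and run poppr's `ia` with 999 permutations. Rerun with the alternative markers. If significance appears only when overlapping partners are included together, suspect redundancy.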